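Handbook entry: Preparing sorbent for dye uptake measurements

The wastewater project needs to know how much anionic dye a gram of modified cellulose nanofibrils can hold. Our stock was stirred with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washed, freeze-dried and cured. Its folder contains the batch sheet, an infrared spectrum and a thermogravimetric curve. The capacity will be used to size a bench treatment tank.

Check the stock before measuring its capacity, because it may be almost plain cellulose. At pH 4, the silane probably condenses so slowly that washing removes it before curing can fix it. If the stock fails step 6, remake it at pH 8. These amounts treat one gram of dry cellulose.

1. In a fume hood, stir 33 g of 3 wt% fibril suspension with 133 mL methanol for 30 minutes to disperse it.
2. Separately, add 83 mL of 42 wt% methanolic silane to 333 mL water. Bring it to pH 8 with dilute sodium hydroxide and allow two hours of stirring at room temperature for hydrolysis. This pH is the choice that matters most, since excess reagent will not rescue an acidic bath.
3. Combine the liquids, confirm pH 8 and stir unheated for 24 hours. This gives the silane time to become wash-resistant.
4. Centrifuge, wash thoroughly with water to remove loose reagent, and freeze-dry.
5. Cure for one to three hours at 110–150 °C. Begin at the mild end, since the optimum is unknown.
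6. Wash a portion with ethanol to test retention against untreated fibrils. Zeta potential should have changed from negative to positive, with infrared bands near 2850 and 1467 cm⁻¹ and extra mass losses near 230 and 470 °C. A lone decomposition step near 350 °C means the treatment failed.
7. Examine redispersed material by electron microscopy. Expect fibril clumps and some particles around 10 µm, presumably self-condensed silane.

Then measure dye uptake alongside an untreated control. Report the capacity for the whole solid, because the particles may also bind dye and these checks cannot separate grafted from deposited silane. Support for this recipe covers only one silane and one fibril type, so repeat step 6 whenever either changes.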